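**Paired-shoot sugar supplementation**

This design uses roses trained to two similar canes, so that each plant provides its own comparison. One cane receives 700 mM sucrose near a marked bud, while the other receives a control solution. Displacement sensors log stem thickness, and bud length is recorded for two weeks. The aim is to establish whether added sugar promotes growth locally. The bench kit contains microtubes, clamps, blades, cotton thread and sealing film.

1. **Leave the thread out of this setup.** Cotton wicks serve for hormones and sugar up to 200 mM. From 300 mM, crystals can form along them even under film, reducing delivery unpredictably and potentially hiding a difference between canes. Direct immersion of a cut leaf stalk accommodates 300–800 mM, so there is no need to reduce the dose.

2. **Make up 240 g/L sucrose and a mannitol control of matching osmolarity.** Mannitol imposes an osmotic load without being metabolized by rose.

3. **Clamp a full 1.5 mL tube next to the leaf at each marked node.** Having it ready shortens the time the cut spends in air. Use the same route on both canes so that wounding is equal.

4. **Trim the leaf to its two lowest leaflets and submerge the freshly cut rachis instantly.** The rachis is the central stalk. It takes up liquid directly, with no fibers in between on which sugar could dry.

5. **Maintain the liquid above the cut.** An exposed end admits air and interrupts feeding.

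6. **Slice off 0.5 cm after seven days and reimmerse without delay.** This provides a new absorbing surface for the second week.

7. **Weigh each tube and a matching tube without a leaf.** The difference in weight loss estimates uptake. If it approaches zero, recut ahead of schedule. Continue to the end, because delivery after day eight has not been confirmed by labeling and the method has a narrow basis in one cultivar.

8. **Trace the sugar in extra plants.** Replace about 3% with ¹³C-sucrose, and harvest the fed internode and those on either side after four and eight days. Compare their enrichment with water-fed plants. Sample the control cane too, since sugar reaching it would weaken the paired comparison.

9. **Wick-feed 50–500 µM benzylaminopurine to separate plants.** Outgrowth with this cytokinin shows that the buds can respond under your lighting.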